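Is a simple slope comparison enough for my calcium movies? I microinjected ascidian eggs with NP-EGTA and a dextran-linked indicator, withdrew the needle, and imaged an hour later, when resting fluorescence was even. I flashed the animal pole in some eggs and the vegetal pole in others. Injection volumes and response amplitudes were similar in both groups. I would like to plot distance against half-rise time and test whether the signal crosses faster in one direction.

Yes, that analysis suits your experiment. Directional comparisons become suspect when a whole-cell pipette stays attached during the flash. It drains native buffers and keeps providing unused cage, which probably forms a local calcium sink and can make travel toward the pipette look slow. In that situation, the remedy is to load AM esters into unpatched cells.

Your needle came out an hour before imaging. Each egg contains a fixed dose that has had time to disperse, with no reservoir connected to either pole, so you have no reason to change your loading.

Convert each pixel to (F − F₀)/F₀, using its mean before the flash as F₀. Find the half-rise time at successive positions along the axis, regress distance on that time, and compare the slopes between groups, counting each egg once. As usual, look for plateaus that get longer with bigger responses, since they suggest a saturated indicator. Report the injected amounts too, because cage and dye add buffering that can affect absolute speed in both groups.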